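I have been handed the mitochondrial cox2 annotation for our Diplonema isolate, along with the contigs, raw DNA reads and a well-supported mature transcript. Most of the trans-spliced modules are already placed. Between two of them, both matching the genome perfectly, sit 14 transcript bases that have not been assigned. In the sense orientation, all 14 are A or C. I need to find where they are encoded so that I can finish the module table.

Could these bases belong to a neighbour? That happens when clustered A-to-I and C-to-U editing cuts an alignment short at a module end. But those edits leave G and T in cDNA, and my stretch has neither. If it continued either neighbour, it would already have aligned.

I will therefore search for a separate short module as usual, running an exact search on both strands of the contigs and raw reads. Because 14 bases can match by chance, I will check candidates for precursor reads. Until one holds up, the stretch stays unassigned.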